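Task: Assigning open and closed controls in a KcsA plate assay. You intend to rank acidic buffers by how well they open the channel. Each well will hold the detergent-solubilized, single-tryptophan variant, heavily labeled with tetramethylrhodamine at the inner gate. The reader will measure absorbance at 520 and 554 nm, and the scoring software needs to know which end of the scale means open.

Likely error: Scoring dimer-rich wells as closed inverts the ranking. Acid opening separates this variant's labeled sites while strengthening the 520 nm dimer band.

Fix: Treat blank-corrected A520/A554 purely as a state indicator. Anchor it with controls whose gate conformation is known structurally. Alternatively, measure anisotropy in heavily and sparsely labeled controls. Opening reduces homo-FRET, the transfer between like dyes, and brings their values closer together. Confirm that lifetimes are steady, since shorter ones also lift anisotropy. Then assign the high-ratio acidic control to the open end of the scale.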